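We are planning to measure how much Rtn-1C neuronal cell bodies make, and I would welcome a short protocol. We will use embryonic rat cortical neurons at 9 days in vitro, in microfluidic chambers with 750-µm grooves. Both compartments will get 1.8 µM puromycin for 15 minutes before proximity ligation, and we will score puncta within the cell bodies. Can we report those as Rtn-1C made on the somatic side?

Yes, you can. Pulsing both compartments becomes ambiguous when you want to assign an origin to puncta in axons, because somatic puromycin alone produces axonal Rtn-1C signal in this system. You are scoring cell bodies. With exactly your neurons, grooves, dose and timing, puromycin given only to axons leaves virtually no Rtn-1C puncta in cell bodies. The crossover runs one way, and whatever its cause, it does not undermine your reading.

Apply 1.8 µM puromycin to both compartments for 15 minutes as planned, fix immediately, and carry out proximity ligation with antibodies against puromycin and Rtn-1C. Include the usual translation-inhibitor control, pretreating the side you will score with emetine, and process it alongside the other chambers.

Outline cell bodies using a neuronal marker and count their puncta with constant imaging settings. Subtract the mean emetine count from the mean count per cell body, and summarise by independent preparation. You need no extra one-sided pulses for this question, so report the signal above background as Rtn-1C newly made on the somatic side.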